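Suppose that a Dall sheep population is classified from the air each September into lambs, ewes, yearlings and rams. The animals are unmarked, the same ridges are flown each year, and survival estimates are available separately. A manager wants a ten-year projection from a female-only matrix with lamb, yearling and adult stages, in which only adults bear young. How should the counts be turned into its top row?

A rate is about to pass from a survey, where classes are assigned by eye, to a model, where they are exact. The transfer works only if both mean the same individuals. A rate measured over a broad group and applied to a narrower one yields too small a total.

Observers probably record some yearlings of either sex as ewes, even when they report others as yearlings. Imagine 150 ewes, 25 yearlings of each sex and 60 lambs. If every yearling passes for a ewe, the ratio is 60/200, and the 150 adults are credited with only 45 lambs. The projection will be too gloomy, and since the share mistaken is unknown and variable, no fixed adjustment repairs it.

Instead, make the broad group deliberate. Define R as lambs divided by the sum of ewes and all yearlings. Female lambs are then 0.5 × R × (A + 2Y), with A adult and Y yearling females. The doubling supplies the omitted males, assuming that the sexes are seen equally, and does not mean that yearlings breed.

With annual lamb, yearling and adult survivals SL, SY and SA, the top row is [2 × 0.5 × R × SL, 0.5 × R × SY, 0.5 × R × SA], using next September's R. The lamb entry is doubled because those animals will be yearlings by then. Finally, test the formula on the imagined herd: 0.5 × 0.30 × (150 + 50) returns all 30 female lambs.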